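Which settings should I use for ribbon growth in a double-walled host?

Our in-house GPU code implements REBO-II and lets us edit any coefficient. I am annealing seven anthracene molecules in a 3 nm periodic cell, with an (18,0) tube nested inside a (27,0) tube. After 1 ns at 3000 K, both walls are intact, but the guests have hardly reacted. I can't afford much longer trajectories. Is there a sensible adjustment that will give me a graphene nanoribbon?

The second wall leaves the underlying chemistry unchanged. Your guests have to shed hydrogen to fuse, yet keep enough to terminate a flat strip. That balance requires a C–H well depth of roughly 3.7–4.0 eV, against the stock 4.53 eV.

With editable coefficients, overshooting is easy. Plot V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) for C–H before running anything. Multiplying B by 0.8 looks mild but gives about 3.2 eV, inviting a cage or the beginnings of a third wall.

Move β alone, from 1.4344 to 1.54 Å⁻¹, for about 3.8 eV, and conserve all hydrogen. That value is not validated for double walls, so try 1.50, 1.51 and so on through 1.57, from several initial arrangements.

After minimizing, look for abundant hexagons in a guest whose mean distance from its own best-fit plane is around 0.7 Å. Your 98 carbons should retain some 25–30 hydrogens. Back β off if the product is stripped and rounded, and advance it if hydrogenated pieces stay separate. Don't read physical reaction times from these runs.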